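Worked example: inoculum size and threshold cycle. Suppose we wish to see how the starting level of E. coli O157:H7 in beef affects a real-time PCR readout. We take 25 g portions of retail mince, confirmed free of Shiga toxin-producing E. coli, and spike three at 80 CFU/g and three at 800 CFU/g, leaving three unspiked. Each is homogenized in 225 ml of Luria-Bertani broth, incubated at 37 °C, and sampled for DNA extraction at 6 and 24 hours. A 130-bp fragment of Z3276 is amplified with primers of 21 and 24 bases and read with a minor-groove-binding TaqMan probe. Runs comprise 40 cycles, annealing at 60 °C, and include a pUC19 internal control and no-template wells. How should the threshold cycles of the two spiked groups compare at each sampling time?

Let's start with what makes the light: probe cleavage as Z3276 is copied, so Ct tracks target copies in the extract. Could other beef bacteria supply that signal? They would need to match both primers and a mismatch-sensitive probe, which is unlikely, and they would show up in our unspiked portions. Without O157:H7, we should see only pUC19, which also reveals any inhibition hiding a signal.

Now we follow the growth. Dilution gives us 8 and 80 CFU/ml. Allowing a short lag and roughly 12–14 doublings, we reach around 10⁵ and 10⁶ CFU/ml at six hours, still below saturation and still tenfold apart. Well before 24 hours, the broth runs out and the lower inoculum can catch up. LB is nonselective, so abundant competitors could stop both cultures early and preserve a gap, although much of the flora of chilled mince grows poorly at 37 °C.

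We therefore expect the 800 CFU/g group to cross threshold about 3.3 cycles earlier at six hours. At 24 hours, both groups should give much lower and probably similar Cts, with any remaining gap depending on competing flora. The unspiked portions should stay negative throughout.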